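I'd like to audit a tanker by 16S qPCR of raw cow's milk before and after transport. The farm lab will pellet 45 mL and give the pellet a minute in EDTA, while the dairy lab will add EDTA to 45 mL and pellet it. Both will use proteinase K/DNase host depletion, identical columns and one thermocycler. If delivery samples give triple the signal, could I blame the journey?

Your labs perform two operations in opposite orders. A reagent that meets dispersed material may accomplish more than one applied briefly after that material is packed solid, even when both doses look sufficient.

Here the material is casein. The farm's spin will clot it with the cells, and what remains probably interferes with proteinase K. Expect that route to read about 1.6–2 cycles later, or three- to fourfold lower. Unchanged milk could therefore produce your whole increase, and you might condemn a clean tanker.

Have both labs add EDTA before the first spin. Mix 45 mL milk with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, then centrifuge at 13,000 × g for 20 minutes at 4 °C. Confirm that neither lab gets a clotted pellet, and only then interpret a rise between loading and delivery.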